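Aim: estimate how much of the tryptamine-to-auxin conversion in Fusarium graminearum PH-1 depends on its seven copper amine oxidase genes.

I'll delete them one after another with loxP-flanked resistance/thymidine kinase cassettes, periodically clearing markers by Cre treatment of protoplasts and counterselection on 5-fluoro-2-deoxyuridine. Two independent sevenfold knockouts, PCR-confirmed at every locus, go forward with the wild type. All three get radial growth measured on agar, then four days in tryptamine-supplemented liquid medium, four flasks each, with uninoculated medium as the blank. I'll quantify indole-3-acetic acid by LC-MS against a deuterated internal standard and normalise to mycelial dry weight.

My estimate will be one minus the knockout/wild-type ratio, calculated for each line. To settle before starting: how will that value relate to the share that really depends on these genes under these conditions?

The LC-MS signal reports the indole-3-acetic acid present on day four, whatever its origin. The deuterated standard corrects for recovery and ion suppression, and the blank reveals any formed without the fungus. If the seven genes contributed nothing, the knockouts should match the wild type and the estimate would be near zero.

One other source of the same signal is auxin made from the fungus's own tryptophan. This would persist in the knockouts and lower the estimate. As a rough illustration, background equal to 5% of the wild-type signal would turn a true 90% dependence into about 86%. Basal production is likely to be small beside conversion of a supplied precursor, so this should matter mainly when interpreting a small residue.

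A difference could also be hidden if the wild type exhausts the tryptamine early and the knockouts catch up through other enzymes. That would seriously understate the difference in rates, but it requires a bypass strong enough to convert much of the supply. Copper amine oxidases are the leading candidates for oxidising this primary amine, so removing all seven probably leaves a slow route at most. Measuring remaining tryptamine in the same samples would show whether catch-up was possible.

Finally, repeated transformation and Cre treatment could leave unhealthy strains that make less auxin for unrelated reasons. Growth measurements, dry-weight normalisation and agreement between independent lines make a large error of this kind unlikely.

The value should therefore be a reasonable estimate of the share of four-day auxin accumulation that depends on the seven genes together, probably erring slightly low. A knockout/wild-type ratio of 0.1 in both lines would mean about 90% dependence under these conditions. It would not apportion that share among the genes, and it should be read as a ratio of rates only if accumulation is still roughly linear at harvest.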